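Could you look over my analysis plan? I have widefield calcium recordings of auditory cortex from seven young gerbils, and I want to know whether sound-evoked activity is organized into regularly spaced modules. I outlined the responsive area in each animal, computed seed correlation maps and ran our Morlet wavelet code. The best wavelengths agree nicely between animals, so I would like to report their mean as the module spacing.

Averaging the best wavelengths is standard, but the search picks a winner even without modules. Broad correlation cropped to your outline forms a plateau whose edges can drive the fit, so similar outlines give similar answers.

Fill each gerbil's outline with a constant correlation and rerun the identical code. If it subtracts the mean, use a smooth, nonperiodic decay with matched noise. Test real against null wavelengths, paired by animal. Report a spacing only if they differ and the maps show repeating patches. Otherwise, say that spacing could not be established.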